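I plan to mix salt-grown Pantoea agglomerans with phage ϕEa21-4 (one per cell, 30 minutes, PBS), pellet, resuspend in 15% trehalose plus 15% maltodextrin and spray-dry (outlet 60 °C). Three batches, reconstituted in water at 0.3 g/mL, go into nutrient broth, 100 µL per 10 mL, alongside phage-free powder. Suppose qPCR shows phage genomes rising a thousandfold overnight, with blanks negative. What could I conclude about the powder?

Phage genomes multiply only inside metabolically active host cells. DNA carried in with the powder, including DNA from damaged particles, contributes to the starting qPCR signal but cannot raise it a thousandfold. With the phage-free powder and blanks negative, the rise means that phage replicated after reconstitution.

The trehalose and maltodextrin come along with the cells, so could they interfere with growth or infection? The reconstituted powder contains at most 0.3 g/mL of carbohydrate, and the hundredfold dilution into broth leaves roughly 3 mg/mL, or 0.3%. That is an ordinary sugar concentration for a culture medium and far too little to cause osmotic stress. Inhibition would also reduce amplification, so it could not create the rise. The sugars do not affect this reading.

At an illustrative burst size of tens to a hundred or so phage per cell, a thousandfold net increase implies more than one round of infection. Some carrier cells must therefore have recovered and grown to supply new hosts. Because a small surviving population can expand overnight, the size of the rise is not a measure of percentage survival.

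If all three batches behave this way, I can conclude that the powder reproducibly retains both infective phage and viable, susceptible P. agglomerans through spray-drying, and that it resumes phage production when rehydrated and given nutrients.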